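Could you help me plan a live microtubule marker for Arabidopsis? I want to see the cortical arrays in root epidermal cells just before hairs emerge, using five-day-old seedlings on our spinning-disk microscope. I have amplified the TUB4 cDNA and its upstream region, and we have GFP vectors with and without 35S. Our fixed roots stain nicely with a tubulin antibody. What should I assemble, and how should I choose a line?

Put a T166A substitution into your cDNA before assembling anything. With ordinary GFP-TUB4, you should expect filaments in the shoot and a cytosolic glow in the root. Extra transformants are unlikely to solve that, and 35S expression costs you seedling growth and survival.

1. Change threonine 166 to alanine by site-directed mutagenesis and confirm it by sequencing. Count tubulin's own starting methionine as residue 1, ignoring GFP. The destabilizing kinase NEK6 phosphorylates this residue in vitro, which may explain why alanine helps, though the mechanism is unconfirmed in plants. Other phosphosite changes won't do: T166D acts like wild type, while S314D and T366D shift the protein into the cytoplasm.
2. In the vector without 35S, assemble about 1.5 kb of TUB4 upstream sequence, then GFP, then the complete mutant coding sequence in frame. No special linker or introns are required.
3. Transform plants, ideally making a wild-type fusion in parallel as a reference.
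4. Inspect around ten independent lines in the zone where hairs are about to form. You want sharp filaments against faint cytosol. Good leaf images won't tell you which lines work there.
5. Score labelling as filaments crossing a line drawn across the cell, divided by that line's length. Use your antibody to confirm that the GFP peaks sit on microtubules.
6. Grow your best lines next to untransformed plants and measure root elongation, skewing and cell-file twisting. Native-promoter T166A plants reportedly grow normally, but that rests on qualitative observation.

Choose a line that passes both the imaging and growth checks. If you move on to catastrophe or shrinkage rates, validate them with an independent marker first. You will also need another reporter for questions about NEK6 or tubulin phosphorylation, since you have removed a possible control site.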